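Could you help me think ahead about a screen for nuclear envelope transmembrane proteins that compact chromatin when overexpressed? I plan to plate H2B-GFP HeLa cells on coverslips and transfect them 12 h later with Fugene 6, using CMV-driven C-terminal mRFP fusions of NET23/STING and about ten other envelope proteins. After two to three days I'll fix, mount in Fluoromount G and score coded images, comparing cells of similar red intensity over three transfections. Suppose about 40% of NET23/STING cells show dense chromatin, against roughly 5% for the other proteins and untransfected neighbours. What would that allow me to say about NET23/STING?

The protein begins as a fusion inserted into the endoplasmic reticulum, from which some reaches the nuclear envelope and some stays behind or traffics onward. The mRFP could alter that distribution or hinder STING's C-terminal signalling tail. To explain your result, though, it would have to create a strong new activity in this one fusion. It is monomeric, and about ten other envelope proteins with the same tag at similar brightness remain at background. A tag peculiarity is possible, but it is an unlikely source of an eightfold difference.

Next, the chromatin spends two to three days in an expressing cell, where it could also become dense through mitosis or apoptosis. Mitotic figures and shrunken, fragmented nuclei are recognisable with H2B-GFP, so score them separately from intact interphase nuclei. Early apoptosis is harder to exclude, and STING can promote cell death, so some compacted cells may be heading that way. That limits what you can say about mechanism, although the compaction would still be a consequence of expressing the protein.

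Finally, washing and fixation leave detached cells behind, so your percentage describes those still attached. Losing the most affected cells would tend to understate the effect. Fixation and mounting can change nuclear appearance, but untransfected neighbours receive the same handling and remain at 5%.

You could therefore call NET23/STING a clear hit: overexpressing its mRFP fusion produces visibly compacted chromatin in about 40% of scored HeLa cells, roughly eight times background, and this is not a general consequence of overexpressing tagged envelope proteins. The screen would not establish that it acts directly, from the envelope, at endogenous levels or independently of cell death. I would follow up first with cleaved caspase-3 staining and a pan-caspase inhibitor to address that last point.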